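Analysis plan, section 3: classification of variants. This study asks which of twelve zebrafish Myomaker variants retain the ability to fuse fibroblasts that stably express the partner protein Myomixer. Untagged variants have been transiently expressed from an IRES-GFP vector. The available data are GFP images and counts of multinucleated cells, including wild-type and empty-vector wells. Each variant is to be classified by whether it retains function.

Clear positives will be accepted. Every apparent loss of function will be retested with the untagged variant as the only ORF on its transcript, and that result will determine its class. Tagging will wait until afterward.

This is necessary because a downstream reporter cassette can conceal residual activity despite bright fluorescence. Fusion by wild type cannot validate the vector for weaker variants. Since the effect is unestablished for Myomaker, both formats will be scored at 18 and 48 hours with the same controls. Variants that reproducibly fuse cells in just one format will be reported as fusogenic with construct-dependent detection.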